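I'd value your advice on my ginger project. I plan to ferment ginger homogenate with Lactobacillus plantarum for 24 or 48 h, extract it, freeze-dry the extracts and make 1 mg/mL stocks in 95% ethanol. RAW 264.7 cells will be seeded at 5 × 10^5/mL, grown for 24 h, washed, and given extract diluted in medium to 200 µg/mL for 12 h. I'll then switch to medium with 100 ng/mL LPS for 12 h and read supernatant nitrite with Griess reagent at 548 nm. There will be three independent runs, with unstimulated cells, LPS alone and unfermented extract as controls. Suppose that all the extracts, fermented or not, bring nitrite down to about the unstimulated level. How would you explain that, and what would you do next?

The solvent deserves attention first. Reaching 200 µg/mL from a 1 mg/mL stock is a fivefold dilution, so the cells receive 19% ethanol, roughly 3 M, for 12 hours. Macrophage cultures usually tolerate about 0.1–0.5%, and a few percent is already harmful. At 19%, membranes are damaged and nearly all cells will die, even allowing for some evaporation. The medium change then removes detached cells, leaving almost nothing to respond to LPS. None of the planned controls isolates this effect, because only extract wells contain ethanol.

Ginger constituents can suppress nitric oxide production, and coloured or reducing compounds can interfere with the Griess reaction. However, the extract is removed before nitrite accumulates, so interference should be small, and any real inhibition would be hidden by cell loss.

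Baseline nitrite with every extract is therefore best explained by ethanol killing the cells, and says nothing about ginger or fermentation. The next step is to prepare stocks at about 100–200 mg/mL in DMSO or ethanol, as solubility permits, keeping final solvent equal across wells at 0.2% or less. A dose series should include solvent plus LPS and a parallel viability assay, with extracts compared only at nontoxic doses. Testing 19% ethanol alone once would confirm the explanation.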